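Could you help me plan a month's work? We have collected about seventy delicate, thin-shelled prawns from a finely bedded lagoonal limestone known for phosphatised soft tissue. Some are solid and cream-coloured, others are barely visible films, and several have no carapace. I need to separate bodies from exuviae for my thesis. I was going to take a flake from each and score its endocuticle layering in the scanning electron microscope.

Begin by searching each entire prawn for muscle, under ordinary light and then at 365 nm. Any specimen containing it is a carcass. Confirm that comparable prawns in the same beds routinely preserve it, since only then does its absence count.

Next, check the faint films. Shell and muscle both luminesce, so collect emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your quarry.

Call a well-exposed body a moult if it proves to lack muscle. Be most confident where the carapace is gone but the sternum, legs and pleon remain connected, provided the sediment indicates calm water and quick covering. Leave other cases indeterminate, and write down your grounds throughout.

Drop the flake survey as a sorting tool. Its logic comes from lobsters, whereas prawn exuviae can keep their layering down to the delicate innermost laminae. Even scoring these as "likely bodies" risks filling your carcass group with moults.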